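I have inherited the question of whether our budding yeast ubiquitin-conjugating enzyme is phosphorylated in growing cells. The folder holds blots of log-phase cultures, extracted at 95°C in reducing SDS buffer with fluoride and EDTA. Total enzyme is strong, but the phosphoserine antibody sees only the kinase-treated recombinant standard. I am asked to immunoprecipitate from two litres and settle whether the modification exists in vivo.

Before growing two litres, I need to test the extraction. Hot SDS can erase a phospho-signal while sparing total protein, even with inhibitors, and immunoprecipitating that extract could just repeat the blank. The standard never went through extraction, so it cannot reassure me.

I will split one culture, pellet it cold, and freeze both pellets in liquid nitrogen. One gets the old treatment. The other gets three one-minute rounds with glass beads, cooled between rounds, in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. After adding loading buffer, I will heat only half, then compare phospho-to-total ratios using 50 µg of each preparation on one gel.

A band unique to bead lysis would mean our negative depended on preparation, provided it disappears in a viable serine-to-alanine mutant. If the heated half loses it, I will stop heating. Evidence for this loss is narrow, and most phosphoserines survive boiling, so hot SDS stays if it does equally well.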